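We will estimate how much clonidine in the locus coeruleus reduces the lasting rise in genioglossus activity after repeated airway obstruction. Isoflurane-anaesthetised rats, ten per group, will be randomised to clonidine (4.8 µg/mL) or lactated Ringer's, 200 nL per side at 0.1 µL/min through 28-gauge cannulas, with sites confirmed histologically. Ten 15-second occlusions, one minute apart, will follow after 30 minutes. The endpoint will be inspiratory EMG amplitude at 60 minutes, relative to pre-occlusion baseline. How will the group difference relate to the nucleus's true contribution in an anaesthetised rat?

A misleading result could begin with the injection itself, since a 28-gauge cannula is wide relative to the locus coeruleus. However, both groups receive the same cannulas, volume and flow rate. If that disturbance abolished facilitation, the Ringer's group would lose it too, and the loss would not be attributed to clonidine. Partial damage could shrink the difference, but a robust rise in controls and intact tissue on histology would make a large effect unlikely.

What histology cannot show is where the drug went. A 200 nL injection equals a sphere about 0.7 mm across and spreads further through the extracellular space, so the immediate surroundings will be exposed. To inflate the estimate seriously, clonidine would have to suppress a separate source of facilitation, such as A5 or A7. The dose is only about 1 ng per side, which makes systemic action negligible, and dilution and clearance should greatly reduce exposure at those more distant groups. Some contribution from the adjacent subcoeruleus remains possible. Meanwhile, the injected concentration of roughly 20 µM is ample to inhibit locus coeruleus neurons locally.

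The remaining issue is the denominator. If clonidine lowers resting EMG and then wears off, recovery could resemble facilitation and conceal part of the block. This would require a substantial baseline fall, which is not especially likely from so local a dose under anaesthesia. Comparing raw amplitudes before injection and before occlusion will reveal it.

The group difference should therefore be a reasonable, approximate measure of how much facilitation depends on the locus coeruleus and its immediate surroundings in this preparation, with no strong reason to expect gross bias. If the nucleus is required, controls should stay elevated while clonidine-treated rats remain near baseline. That would show dependence on its activity without establishing a direct projection to hypoglossal motor neurons.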